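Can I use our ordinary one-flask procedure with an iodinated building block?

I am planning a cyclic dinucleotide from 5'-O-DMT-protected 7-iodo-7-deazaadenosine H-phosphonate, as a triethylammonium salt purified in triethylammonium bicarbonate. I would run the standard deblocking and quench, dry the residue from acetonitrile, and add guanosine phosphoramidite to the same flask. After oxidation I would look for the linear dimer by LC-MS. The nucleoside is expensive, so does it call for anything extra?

Run your ordinary procedure as planned. This building block gives trouble when it enters the coupling as an already detritylated triethylammonium salt, for instance when someone removes the DMT group and then purifies the product in triethylammonium bicarbonate. That form dissolves and couples poorly in acetonitrile, and needs a round of dichloroacetic acid and pyridine first.

Yours still carries its DMT group. The standard deblocking with dichloroacetic acid and water, followed by the pyridine quench, therefore gives it that very treatment just before coupling. Your bicarbonate purification comes ahead of the acid, so it undoes nothing, and a second acid cycle would serve no purpose.

After quenching, evaporate and then co-evaporate three times with anhydrous acetonitrile, with no wash or column in between. Dissolve the residue at about 0.4 M in dry acetonitrile and add 1.3 equivalents of amidite, diluting to about 0.1 M. It needs no separate activator. Give it 10 minutes at room temperature, then 30 minutes with 3 equivalents of tert-butyl hydroperoxide, and carry on toward cyclization.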